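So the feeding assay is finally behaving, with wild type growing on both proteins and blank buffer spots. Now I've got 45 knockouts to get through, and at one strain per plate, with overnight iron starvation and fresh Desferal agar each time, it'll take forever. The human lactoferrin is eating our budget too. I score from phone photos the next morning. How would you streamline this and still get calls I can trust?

First find the Desferal range where wild type grows but a receptor-null mutant fails on each protein. Even with blank buffer spots, transferrin may release enough iron to make essential genes look dispensable.

Then I'd invert the assay, putting the protein in the Desferal agar and spotting 12 to 16 strains per small plate. Pilot it with the same controls, titrating lactoferrin to the lowest dependable dose and rechecking the range.

- Try skipping starvation. Grow all strains together in a deep-well block, match ODs and spot 2 µl, well spaced to limit cross-feeding.
- Pour one batch per run, covering each protein, no added iron and a usable iron source to expose sick mutants.
- Put both controls on every plate, and score blind from photos with fixed lighting.
- Run twice from independent cultures, rearranging positions, once at each end of the range, since high Desferal can make accessory genes look essential. Confirm hits and ambiguous calls in your original assay, similarly calibrated.

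If lactoferrin use is still too high, try recalibrated 100 µl liquid cultures, or validate cheaper recombinant human lactoferrin at matched iron saturation.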